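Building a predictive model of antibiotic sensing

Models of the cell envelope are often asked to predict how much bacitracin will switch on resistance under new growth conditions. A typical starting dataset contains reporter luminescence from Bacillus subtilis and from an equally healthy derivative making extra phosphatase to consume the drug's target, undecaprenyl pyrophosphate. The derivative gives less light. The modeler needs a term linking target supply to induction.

That term should come from changes in sensitivity. Enzyme overproduction can remove about half the signal for unrelated reasons, and fitting this loss as a target effect would distort every prediction.

Obtain suitable data by deleting the main target-consuming enzyme, since accumulation may be more informative than depletion. Measure luminescence per OD at about 30 minutes across subinhibitory doses, from zero to the plateau. Inspect the raw maxima, rescale each strain to its own range, and fit y = 100/(1 + (EC50/dose)^h), with half-maximal dose EC50 and slope h. Test shared against separate EC50 values by an extra sum-of-squares F test.

Include target dependence only if EC50 moves, shape is preserved, and responses to a drug with another target, such as mersacidin, and through a related sensor are unaffected. Complement the deletion, and express any self-regulating sensor from an independent promoter. Dimming shared by the controls belongs in a separate scale factor.

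The evidence is narrow and laboratories differ, so check the model against a fresh dose series before extrapolating.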